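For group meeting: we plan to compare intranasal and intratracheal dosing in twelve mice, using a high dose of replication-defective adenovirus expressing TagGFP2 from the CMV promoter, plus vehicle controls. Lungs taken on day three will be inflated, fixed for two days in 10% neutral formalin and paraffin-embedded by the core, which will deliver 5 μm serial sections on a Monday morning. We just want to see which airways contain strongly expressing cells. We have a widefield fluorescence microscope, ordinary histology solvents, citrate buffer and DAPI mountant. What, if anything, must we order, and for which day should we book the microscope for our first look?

Whether we need an antibody depends on how much TagGFP2 fluorescence reaches the slide. Two days of formalin will cost some signal, and alcohols, clearing solvent and hot wax will cost more. That often defeats a weak reporter. However, crosslinking also holds the protein in place, and molecules that remain folded can fluoresce once rehydrated. With a high adenoviral dose, the CMV promoter and harvest on day three, our brightest cells should start with a large excess, and those are the only ones we need to find.

Formalin also raises background in a tissue where elastin, red cells and macrophages already glow. We have vehicle lungs to set the exposure, though, and filled epithelial cells look quite different from elastic fibres or blood. Autofluorescence also tends to appear in the red channel, where TagGFP2 should be dark. Patchy delivery could leave an individual section empty, but we can scan many airways across the sections supplied.

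The citrate buffer is tempting because retrieval is routine for paraffin sections. Boiling would expose epitopes, but it could also unfold the surviving fluorescent protein, so it has no place in a direct look. Immunostaining would improve sensitivity to faint cells at the price of reagents and another day or so, and counting faint cells is outside our question. Dewaxing, rehydrating through to water and applying DAPI mountant take only about an hour.

We will order nothing and book the microscope for Monday afternoon, viewing treated and vehicle sections at identical settings. We think visible bright cells are more likely than not, although labs report mixed results on whether fluorescence survives embedding, and processing losses vary enough that a blank result wouldn't prove failed delivery. We will leave the neighbouring sections in wax, where they will keep for a TagGFP2-compatible antibody should that happen.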